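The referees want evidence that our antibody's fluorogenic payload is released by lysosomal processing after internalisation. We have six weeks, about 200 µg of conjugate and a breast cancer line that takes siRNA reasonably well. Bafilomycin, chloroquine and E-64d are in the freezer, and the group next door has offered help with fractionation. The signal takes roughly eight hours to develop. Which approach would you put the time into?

I'd put the time into inhibitors backed by siRNA, with a short imaging series. Fractionation uses a lot of conjugate, and released payload can redistribute during preparation, making the result hard to interpret.

Spend the first two weeks on a 96-well assay. At 1 µg/ml in 100 µl, 500 wells use only 50 µg. Try 50 to 100 nM bafilomycin and 10 to 20 µM E-64d, with vehicle and viability controls at eight hours. Bind the conjugate on ice, wash and warm, using continuous exposure if the signal is too weak. Give E-64d an hour beforehand, and include bafilomycin added an hour after warming to limit effects on entry. I'd skip chloroquine, which adds little beyond bafilomycin.

The essential control is showing that treated cells still internalise the antibody, using a version with a stable, pH-insensitive label and stripping or quenching the surface signal. Also compete with excess unlabelled antibody, and check the free fluorophore between pH 4.5 and 7.4, since bafilomycin could change its brightness directly.

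Order siRNAs now for weeks three and four. I'd target RAB7A to impair lysosomal delivery and, for a peptide linker, cathepsins B and L. Use two siRNAs per gene at 10 to 20 nM alongside a non-targeting control, then assay and blot at 72 hours. Cathepsins overlap, so include the double knockdown and don't be discouraged by negative singles.

In parallel, load lysosomes with fluorescent dextran overnight, chase for four hours, and image live at one, two, four and eight hours after adding conjugate. Signal appearing there first, and falling with inhibitors and knockdown despite normal uptake, should make a convincing case. Keep the last fortnight for completing three independent repeats.

If E-64d does little, try adding pepstatin A, or ask your neighbours for a lysosomal fraction from untreated cells and digest a few micrograms of conjugate at pH 5. I'd only fractionate treated cells if the referees explicitly requested it.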